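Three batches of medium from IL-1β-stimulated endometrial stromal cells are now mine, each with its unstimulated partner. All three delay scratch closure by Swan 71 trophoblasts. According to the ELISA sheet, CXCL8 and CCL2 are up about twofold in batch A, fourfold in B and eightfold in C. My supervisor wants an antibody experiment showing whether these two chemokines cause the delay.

Could I just use enough antibody for C everywhere? That risks emptying A of chemokine, and since migration seems to need a baseline amount, I could replace one cause of delay with another and call the result negative.

I only want the excess gone. Taking 1 − control/treated gives one half for A, three quarters for B and seven eighths for C. That is an untested way to rank them, and the scratches themselves must supply the doses.

Each batch and its partner will get 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of anti-CXCL8, anti-CCL2 or both, with corresponding total-IgG isotypes. The partner wells will show when I start cutting into the signal the cells need.

I will score percentage closure as (stimulated with antibody − stimulated with isotype)/(unstimulated with isotype − stimulated with isotype). For each batch I will keep the lowest dose scoring near one that spares its partner, then retest around it on new media.

Support for the bell shape is slim. Adding rising amounts of recombinant chemokines to unstimulated medium will show whether excess really slows my cells.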